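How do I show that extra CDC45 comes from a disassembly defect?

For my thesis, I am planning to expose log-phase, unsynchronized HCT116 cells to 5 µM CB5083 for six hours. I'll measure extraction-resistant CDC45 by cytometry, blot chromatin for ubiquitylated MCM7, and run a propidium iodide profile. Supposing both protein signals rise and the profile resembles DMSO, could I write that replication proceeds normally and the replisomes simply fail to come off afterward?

You couldn't, because replication does not proceed normally under those conditions. Six hours of CB5083 reduces DNA synthesis and holds cells back in S phase, although the profile looks ordinary. Both protein signals do rise, as an unloading defect predicts, but some of the CDC45 probably belongs to stalled forks that have yet to finish.

The most useful addition is a pulse-chase, which shows how far cells get during treatment.

1. Set up separate dishes for each condition and harvest time.
2. Add 10 µM EdU for 20–30 minutes before any inhibitor, so that both groups begin with comparable labeled cells.
3. Wash out the EdU and collect a time-zero sample. Give the remaining dishes CB5083 or DMSO.
4. Harvest at six hours to match your CDC45 assay, and again when the DMSO cells complete S phase, at around eight hours.
5. Fix, detect EdU by click chemistry, and stain DNA. Gate single EdU-positive cells, excluding those that have divided and returned to G1.
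6. Locate the G1 and G2 peaks in each sample and calculate position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Zero means unreplicated DNA, and one means fully replicated DNA.
7. Subtract the time-zero position and compare the gains. Expect the controls to finish while treated cells remain in early to mid S.

You should also measure activity at the endpoint. In dishes that have had no earlier label, add 10 µM EdU for the last 20 minutes of treatment. Compare EdU intensity per S-phase cell and the phospho-histone H3-positive fraction with DMSO, and expect both to be lower.

In the thesis, put the measured delay next to the inhibitor's CDC45 result. Then make the disassembly argument with 50 nM LRR1 or UBXN7 siRNA for 72 hours. In U2OS cells, either retains CDC45 in G2 with EdU incorporation intact. Since UBXN7 depletion gives weaker retention than the drug, I would start with LRR1 in U2OS.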